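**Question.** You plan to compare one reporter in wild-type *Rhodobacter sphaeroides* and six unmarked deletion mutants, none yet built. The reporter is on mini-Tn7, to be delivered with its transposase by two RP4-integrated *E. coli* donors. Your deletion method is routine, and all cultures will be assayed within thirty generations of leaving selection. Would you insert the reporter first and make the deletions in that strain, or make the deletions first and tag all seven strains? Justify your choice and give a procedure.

**Model answer.** Loss of the reporter is the natural worry, but these insertions persist for about fifty unselected generations, longer than the assay needs.

The two routes differ in how often, and how late, they depend on a step of unmeasured efficiency. A delivery method may be fully equipped in principle yet seldom succeed in a particular host. Such a step is best attempted early and required only once.

Here that step is Tn7 delivery, since triparental mating into wild-type *R. sphaeroides* can return no colonies, even with RP4 in both donors. Tagging last would demand seven successes after months of construction, and failures might be misread as effects of the deletions. The reporter should therefore go in first.

Even that one insertion needs a better mating. Include a fourth strain with the conjugal helper pEVS104, counterselectable through diaminopimelate auxotrophy. It recovers integrants despite its apparent redundancy, and the mechanism is unknown. Use 400 µL each of helper and transposon donor, 200 µL transposase donor and 1 mL recipient, all at OD600 3, in several matings. In parallel, prepare a recipient carrying constitutive tnsABCD on pBBR1, which improves recovery substantially, probably because transient expression is limiting. If that route supplies the clone, cure the plasmid by unselected growth and patching. Confirm the junction by PCR before starting the deletions.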